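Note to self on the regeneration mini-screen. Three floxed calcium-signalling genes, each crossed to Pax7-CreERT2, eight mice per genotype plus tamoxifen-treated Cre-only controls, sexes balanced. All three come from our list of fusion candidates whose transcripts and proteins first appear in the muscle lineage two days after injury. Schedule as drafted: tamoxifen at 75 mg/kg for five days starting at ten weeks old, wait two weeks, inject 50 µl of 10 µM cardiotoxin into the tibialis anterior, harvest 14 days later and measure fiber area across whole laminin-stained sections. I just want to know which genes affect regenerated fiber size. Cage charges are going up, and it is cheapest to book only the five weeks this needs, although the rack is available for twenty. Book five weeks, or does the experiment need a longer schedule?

Five days of tamoxifen, fourteen of waiting and fourteen of regeneration come to 33 days, so five weeks fits unless one of those intervals is too short.

The wait is my main concern, because deleting a gene does not remove protein already made. A quiescent satellite cell barely divides, and it could carry a stable channel for weeks and then fuse normally despite its genotype. But what does that cell hold when tamoxifen reaches it? These transcripts and proteins first appear two days after injury, so there is no stock to clear. By the time the activated cell calls on the gene, it has been gone for over two weeks. A longer chase would deplete nothing further.

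Could a silent locus escape recombination? Cre does not need its target transcribed, although efficiency varies between alleles, and unrecombined cells could contribute enough to hide a phenotype. Waiting would not fix that, since Cre activity falls as tamoxifen clears. It does justify a cheap check before I believe a negative. Any lingering effect of tamoxifen, or of the Pax7 driver itself, is shared by my treated Cre-only controls.

Is day 14 too early? Myoblasts do most of their fusing in the first week after cardiotoxin, so by then I should have well-defined, centrally nucleated fibers whose size reflects how that went. A later harvest would distinguish delay from permanent deficit, but I am only asking which genes affect size, and catch-up growth could conceal a real hit.

I am confident that extra rack time would buy nothing this screen needs. I will book five weeks, run the schedule as drafted, and confirm excision of each allele by PCR on satellite cells sorted from uninjured muscle at harvest.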